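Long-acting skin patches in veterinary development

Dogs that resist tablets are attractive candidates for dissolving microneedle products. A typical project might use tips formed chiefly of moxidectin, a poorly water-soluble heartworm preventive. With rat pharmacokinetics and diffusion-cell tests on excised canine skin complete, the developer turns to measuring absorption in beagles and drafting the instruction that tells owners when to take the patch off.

That instruction has to come from living dogs. A diffusion cell keeps skin wet, and rat skin is thin, so both can make tip release look easy. In live minipigs, heavily loaded insoluble tips can need days, and premature removal carries away nearly all the drug. Whether dogs behave likewise is uncertain and should be tested directly.

Assign dogs to one, two or three days under the intended dressing. At removal, check for surviving tips with a microscope, and quantify drug in the patch, covering and surface swabs. Follow plasma closely around removal, then daily for a week and weekly beyond that. If tips remain, confirm insertion depth and extend the wear.

To obtain the absorbed fraction, divide the dose-normalized area under the plasma curve by its intravenous counterpart, using the full load as the patch dose. The amount missing from a used patch shows only the most that could have entered.

The label should give the shortest well-tolerated period after which the tips are absent, further wear removes no more drug, and blood levels are sustained.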